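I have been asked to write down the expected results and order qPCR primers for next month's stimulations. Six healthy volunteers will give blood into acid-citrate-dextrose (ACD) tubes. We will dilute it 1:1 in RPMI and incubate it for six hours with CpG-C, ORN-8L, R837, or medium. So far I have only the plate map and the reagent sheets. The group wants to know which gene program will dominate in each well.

My first instinct is to write "interferon" beside CpG-C, but that expectation comes from isolated mononuclear cells (PBMCs). I need to consider chemistry and matrix along with the receptor. CpG-C and ORN-8L are oligonucleotides, and in ACD blood at six hours they tend to induce IL-1/NF-κB genes. I will predict inflammation for both, without counting on even a secondary interferon signature. R837 is a small molecule, so it keeps its interferon prediction.

That means ordering two primer sets: IL1B, IL1A, IL6, TNF, CCL3, and NFKBIA for inflammation, and IFIT1, ISG15, MX1, and RSAD2 for interferon. For each set, I will calculate the percentage of genes induced at least twofold over that volunteer's medium well.

I should add R848 to show that the blood can make interferon, and IFN-α to show that it can respond. The oligonucleotide stocks also need endotoxin testing.

The evidence is thin and other labs' results are mixed, so I will first titrate both oligonucleotides in blood and PBMCs from the same volunteers.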